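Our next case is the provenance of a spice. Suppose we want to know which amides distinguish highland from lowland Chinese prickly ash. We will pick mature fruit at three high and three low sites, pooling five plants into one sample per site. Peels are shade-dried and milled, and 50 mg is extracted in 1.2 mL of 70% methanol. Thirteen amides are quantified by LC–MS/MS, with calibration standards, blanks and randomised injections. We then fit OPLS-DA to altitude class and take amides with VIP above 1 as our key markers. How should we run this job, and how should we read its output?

We will probably see two tidy clusters and several amides with VIP above 1, which we might read as altitude markers. But could chance give the same picture? We have only six independent samples, and OPLS-DA can combine thirteen variables to separate almost any grouping of them. Squared VIP scores also average 1 by construction, so some amides will pass even if altitude does nothing.

Permutation testing cannot rescue us. Six sites split into two trios in only ten ways, so our smallest possible p value is 0.1. Careful calibration and repeat injections improve measurement without adding sites.

We should therefore run this as a pilot, plotting each amide's six concentrations and reporting fold differences alongside an unsupervised PCA. To establish markers, we need more sites, perhaps ten per class as a rough start, with whole sites held out during validation, correction for thirteen comparisons, and confirmation in a fresh harvest. As designed, the job gives us candidates to retest, and its separation does not establish provenance.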